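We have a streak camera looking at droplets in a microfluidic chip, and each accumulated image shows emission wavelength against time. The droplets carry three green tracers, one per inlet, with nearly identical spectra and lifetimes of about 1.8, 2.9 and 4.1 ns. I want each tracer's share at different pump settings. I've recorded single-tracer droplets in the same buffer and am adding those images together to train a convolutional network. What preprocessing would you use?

Rescale the decay at every wavelength to start near 1, and cut the faint wavelengths with one fixed mask. Sum your background-subtracted, per-concentration references first, then divide each wavelength's trace by its own smoothed peak height. Mask and rescale real images identically.

Scaling the image as a whole leaves small spectral differences for the network to learn. Real droplets may depart from these, producing large biases that simulated tests won't reveal, and convolution offers no protection. Support for this fix is narrow, so try both scalings on premixed droplets of known composition.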